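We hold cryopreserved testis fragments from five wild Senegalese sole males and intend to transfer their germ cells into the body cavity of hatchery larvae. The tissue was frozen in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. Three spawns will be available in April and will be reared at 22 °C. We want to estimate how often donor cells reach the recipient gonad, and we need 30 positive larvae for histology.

**Recipient stage.** We will inject at the onset of metamorphosis, expected about 10 days after hatching at a length near 5.2 mm. This choice takes priority in scheduling. The youngest injectable larvae seem attractive because their immunity is immature, but using them can cut incorporation by more than half. Roughly a quarter of recipients should incorporate cells at onset, against about a tenth or fewer earlier or later.

**Procedure.**

1. We will stage each spawn daily from day 7 and select larvae just beginning metamorphosis. Early eye migration is acceptable, but fully settled larvae will be excluded.
2. Once a spawn is ready, we will thaw and dissociate the fragments and label the cells with PKH26.
3. Larvae will be anaesthetised for one minute in 75 mg/L MS-222 in seawater.
4. Each will receive about 13 nL intraperitoneally through a ground needle with a 40–60 µm opening.
5. Recipients will be reared in replicate batches at about 20 °C, alongside uninjected siblings of the same age.

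**Numbers.** Larvae injected = positives wanted / (survival × 0.27). Assuming 80% survival, 30 positives require 139 injections. We will inject 180 to leave a margin.

**Analysis.** At three weeks, incorporation will be calculated as larvae with labelled cells in the gonadal region divided by larvae examined. We will report it by spawn and batch, with survival given separately. Uninjected siblings will establish background mortality and autofluorescence.

**Limits.** Evidence for the exact timing is thin, and the optimum may lie on either side of day 10. We will record length and stage at injection and, if incorporation is poor, test neighbouring days before thawing more tissue. Fluorescent cells will not be taken as proof that recipients can produce donor gametes.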